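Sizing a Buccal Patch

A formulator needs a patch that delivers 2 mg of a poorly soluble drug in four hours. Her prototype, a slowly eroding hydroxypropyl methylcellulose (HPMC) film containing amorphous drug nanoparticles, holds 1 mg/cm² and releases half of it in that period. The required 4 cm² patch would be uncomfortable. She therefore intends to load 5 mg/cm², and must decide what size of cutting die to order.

Patch area equals the required dose divided by the product of measured payload and fraction released. That fraction must be measured at the final loading.

Square-root scaling suggests about 22% release and a 1.8 cm² patch. Even the cautious assumption of unchanged released mass, giving 4 cm², can fail. In a persistent gel, heavier loading can lower the mass delivered, probably because dissolved drug accumulates and precipitates before escaping. If only 3% emerged, the patch would need about 13 cm².

The formulator should therefore postpone the order and record full release curves at both loadings, in percent and mg/cm², using enough medium to dissolve the dose. She should also time disintegration in simulated saliva. If released mass falls, the first remedy is a matrix that breaks up sooner, such as hydroxypropyl starch. A different plasticizer or a little alginate is unlikely to help. She can size the die once the replacement passes release, uniformity and storage crystallinity checks.

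Support for this effect is limited, so intermediate loadings are needed to establish whether and where it begins.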